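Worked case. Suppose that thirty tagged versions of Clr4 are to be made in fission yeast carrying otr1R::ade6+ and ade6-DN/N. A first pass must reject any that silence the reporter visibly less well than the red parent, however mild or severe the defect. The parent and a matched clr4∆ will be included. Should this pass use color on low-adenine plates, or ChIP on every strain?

Color is a secondhand measure, and such measures can put defects in the wrong order when genetic background shifts the appearance of total failure. Here a dead Clr4 protein may well give pink colonies, although it would give nearly white ones with ade6-m210. Anyone grading severity could mistake that pink for residual activity. The effect is unexplained, and accounts of the shade are inconsistent.

This question, however, requires no grading. Pink and white both differ from red, and both lead to rejection. Moving a failed construct from one shade to the other changes no decision, so thirty ChIP assays are unnecessary.

Use the plates. Grow the strains for four days at 30 °C, check as usual that the two controls are distinguishable, and keep the constructs that are as red as the parent.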